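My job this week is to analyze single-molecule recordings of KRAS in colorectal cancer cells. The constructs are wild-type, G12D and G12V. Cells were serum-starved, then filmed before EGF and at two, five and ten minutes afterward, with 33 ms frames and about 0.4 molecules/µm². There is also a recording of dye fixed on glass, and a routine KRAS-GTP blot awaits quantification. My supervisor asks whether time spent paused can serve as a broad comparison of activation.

Pausing misleads when an inactive variant holds on to a slow activator. After EGF, SOS1 can be trapped about twice as much as BRAF, which is probably why dominant-negative S17N can exceed even oncogenic KRAS. My panel contains only wild-type and two oncogenic mutants, so it has no such variant. Within this group, trapping broadly follows activation, and I can use the ordinary analysis.

1. I'll take starved wild-type before EGF as the low reference. The density is already below one molecule/µm², which is suitable for linking spots into tracks.
2. I'll estimate localization precision and check that a 50 nm detection radius is sensible for these recordings.
3. I'll retain tracks at least ten frames long and mark a trapping event whenever a molecule remains within that radius for five frames or longer.
4. For every cell, I'll divide trapped time by tracked time, and also record event frequency and zone size.
5. I'll compare constructs at matching times. Wild-type can peak near two minutes and settle by five, while G12D climbs more slowly, so pooling the movies would blur the differences.
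6. I'll report the immobile fraction separately, counting molecules whose 200 ms diffusion coefficient lies below the 95th percentile for the dye on glass.
7. I'll read greater trapping as broadly greater activation, without making much of a small gap between G12D and G12V.

Experience with these readouts is mixed across labs, so I'll see whether the blot we already have agrees with the overall trend. The answer for my supervisor is yes, and I can start on the existing movies today.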